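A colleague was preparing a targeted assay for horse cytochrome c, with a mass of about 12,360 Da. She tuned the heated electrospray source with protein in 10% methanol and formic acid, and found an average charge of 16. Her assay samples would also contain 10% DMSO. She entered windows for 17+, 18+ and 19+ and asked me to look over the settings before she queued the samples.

The usual reasoning is that DMSO accumulates in evaporating droplets and supercharges proteins, so the windows should move to higher charge. The flaw is that low volatility does not determine the direction. At about 5–15%, DMSO can reduce charge even in acid-unfolded proteins, possibly by compacting them. Her windows could be sitting on the weak tail of the envelope.

I advised starting from 0.85–0.9 times the tuning average, which gives about 14. Using m/z = M/z + 1.007, states 13+, 14+ and 15+ fall near 951.8, 883.9 and 825.0. The heme of cytochrome c is covalently attached, so it stays in M.

Results differ between laboratories, and she should test this estimate by taking a full scan of protein in the actual 10% DMSO solvent with her final source settings. The average charge is Σ(zI)/ΣI, where I is the intensity of charge z. She should keep the adjacent three states with the greatest sum, verify that the tallest peak is among them, and try a one-charge shift each way. A flush and a repeat of the tuning solution will reveal any lingering DMSO.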